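Can the shaded face of a mouse's ear serve as the control for the face given ultraviolet light? With repeated exposure, deep pigment rises on the lit face but, for unknown reasons, falls on the shaded one. Their ratio exaggerates the gain, as any ratio will when treatment depletes its reference.

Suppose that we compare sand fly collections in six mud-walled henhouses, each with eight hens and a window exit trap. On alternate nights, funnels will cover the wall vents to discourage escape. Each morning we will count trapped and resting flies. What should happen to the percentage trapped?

Here too the intervention can reach the reference, and lowering a reference lifts the result.

| Ear | Henhouse |
|---|---|
| Ultraviolet light | Vent funnels |
| Lit face | Trap count |
| Shaded face | Resting count |
| Overstated darkening | Overstated trapping |

The percentage may therefore rise just because funnels admit fewer flies. Unlike the lit face, the trap need gain nothing at all.

Eave baffles can raise a mosquito trap's share through lower room counts alone, though reports are mixed. For sand flies this is only a suspicion. Check it by comparing trap, resting and total counts per night, with confidence intervals. Suggest diversion only if trap catches rise while the total holds or grows. If resting counts alone fall, report fewer flies indoors and no demonstrated increase in capture.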